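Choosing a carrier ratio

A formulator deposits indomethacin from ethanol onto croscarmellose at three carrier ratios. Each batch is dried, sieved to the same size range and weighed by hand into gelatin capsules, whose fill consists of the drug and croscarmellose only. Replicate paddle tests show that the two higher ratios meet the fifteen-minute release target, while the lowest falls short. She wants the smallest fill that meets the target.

The fill contains no microcrystalline cellulose. When that filler is dried with a drug solution, release can become slower or faster than from a dry blend. The direction varies between laboratories, so such formulations should be checked by adding the filler both before and after drying. Here the solution met only the superdisintegrant, and there is no order of addition to investigate. The formulator has also measured release directly, at matched granule size. She should read the curves as they stand, choose the middle ratio and confirm it on a fresh batch.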